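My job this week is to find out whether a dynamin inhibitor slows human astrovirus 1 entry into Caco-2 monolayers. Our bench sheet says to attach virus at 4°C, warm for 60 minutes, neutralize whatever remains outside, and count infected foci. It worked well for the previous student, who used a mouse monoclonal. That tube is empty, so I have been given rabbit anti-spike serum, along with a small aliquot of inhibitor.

The switch from monoclonal to serum means that I cannot assume 60 minutes still applies. Half-escape depends on the stopping reagent as well as the virus and cells. For astrovirus it can move from about one hour with a monoclonal to about two with serum, even though genome release is half done in under an hour. Keeping the old interval could leave too few control foci to show inhibition.

There is too little evidence to say that sera always double the time, so I will measure it with vehicle and save the inhibitor. I will write down one serum dilution, exposure and temperature, and sample at 0, 30, 60, 120, 180 and 240 minutes, continuing if there is no plateau. Many foci at zero would mean that this serum neutralizes poorly or my plates warmed early.

Next I will plot the ratio of foci with serum to foci without, and read off the time for 0.5. There I can compare inhibitor and vehicle, each against its own no-serum wells. If I cannot fit in the curve, I will start with two hours.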